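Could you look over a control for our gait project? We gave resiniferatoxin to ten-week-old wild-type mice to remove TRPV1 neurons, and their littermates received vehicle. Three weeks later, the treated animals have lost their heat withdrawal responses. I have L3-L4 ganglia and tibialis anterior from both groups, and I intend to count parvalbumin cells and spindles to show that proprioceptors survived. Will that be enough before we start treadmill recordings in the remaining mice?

Yes, that tissue suits your experiment. Lumbar and leg samples become misleading when killing follows the Trpv1 lineage, as it does with constitutive Trpv1-Cre. Embryonic expression then marks some back muscle proprioceptors, which those samples barely represent. You treated wild-type adults with a drug that needs TRPV1 channels to be present at dosing. Expression before birth leaves no lasting susceptibility, so you have no particular reason to add thoracic ganglia or back muscles.

Go ahead as planned.

1. Stain for TRPV1 to confirm that the intended population is depleted.
2. Count parvalbumin neurons per ganglion, blind to treatment. Include Runx3 if you can, because some touch neurons also contain parvalbumin. Avoid using all neurons as a denominator, since your treatment has shrunk that total.
3. Label tibialis anterior for VGLUT1 and neurofilament, and count innervated spindles in matched regions.
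4. Compare the groups with each mouse as one replicate.

If the counts agree within a reasonably narrow confidence interval, report that proprioceptors were spared and begin the treadmill work.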